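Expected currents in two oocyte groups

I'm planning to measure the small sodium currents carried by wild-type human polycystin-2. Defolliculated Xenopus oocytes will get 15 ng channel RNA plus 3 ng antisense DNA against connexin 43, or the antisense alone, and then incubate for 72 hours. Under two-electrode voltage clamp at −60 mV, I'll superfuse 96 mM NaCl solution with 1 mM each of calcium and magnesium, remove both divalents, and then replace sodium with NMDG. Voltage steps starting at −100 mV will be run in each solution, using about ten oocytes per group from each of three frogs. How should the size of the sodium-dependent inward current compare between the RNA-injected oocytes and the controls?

Let's start with what carries current when we remove calcium and magnesium. We relieve divalent block of polycystin-2, but we also open the oocyte's own connexin hemichannels. These are made of connexin 38, and our antisense is directed against connexin 43. Antisense depends on sequence matching, so we should expect it to leave connexin 38 essentially intact. Defolliculation will not help, because these hemichannels are in the oocyte's own membrane.

How much does that matter? Wild-type polycystin-2 reaches the surface poorly, and we might expect roughly a few tenths of a microampere to one microampere at −100 mV. Unsuppressed hemichannels can give roughly several microamperes in divalent-free solution, depending on the frog. They also pass sodium more readily than bulky NMDG, so the substitution will count much of their current as sodium-dependent.

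We might hope that this background cancels, since both groups receive the same antisense. But it varies between oocytes and grows with time in divalent-free solution, and that variation could easily match our signal. Only one group is also translating 15 ng of RNA, which could shift its endogenous channel levels. A modest proportional shift in a large background could hide or imitate polycystin-2, and averaging would not remove that bias. Keeping the divalents present closes the hemichannels, but also suppresses the current we want.

As written, we should expect small currents in both groups with divalents present, followed by large, variable sodium-dependent inward currents in both when they are removed. The RNA-injected group is unlikely to show a clean, interpretable excess. We should check the oligo sequence in case 43 is simply a labelling error, and use antisense against Xenopus connexin 38 in both groups. Once we confirm that control currents stay small without divalents, the polycystin-2 oocytes should show a clearly larger current, plausibly by severalfold.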